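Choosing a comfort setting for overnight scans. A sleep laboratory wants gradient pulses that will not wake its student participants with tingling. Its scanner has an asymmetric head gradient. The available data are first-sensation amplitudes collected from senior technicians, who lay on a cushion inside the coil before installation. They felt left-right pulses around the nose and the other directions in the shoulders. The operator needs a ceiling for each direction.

Each recorded threshold comes from a person of a particular age lying at a particular depth. Shoulders stop the head going too far in, so unchecked placement probably errs footward. That can raise the facial, left-right threshold by roughly 20 mT/m per centimeter while changing the others much less. Older volunteers also inflate this axis most. A uniform discount can therefore leave students with tingling faces.

**Remedy:** Remeasure left-right first, inside the scanner, with 20–30 people of the sleepers' ages. Use the overnight RF coil at the deepest working insertion, and read the offset between the glabella (between the eyebrows) and isocenter from a localizer. At several rise times, raise the amplitude until it is felt, then refine in small steps. Repeat 2 and 4 cm footward.

Fit felt versus unfelt outcomes by logistic regression on amplitude, rise time, age and offset, letting age and offset interact with rise time. Retain people who felt nothing. Choose a low sensation probability for the youngest, deepest sleeper.

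**Caution:** The quoted slope rests on one coil. Your footward repeats will supply your own.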